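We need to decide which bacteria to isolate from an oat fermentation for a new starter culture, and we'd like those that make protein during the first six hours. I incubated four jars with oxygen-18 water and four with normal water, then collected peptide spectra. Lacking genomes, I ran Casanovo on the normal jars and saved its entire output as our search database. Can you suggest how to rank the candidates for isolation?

Rebuild the database first, admitting only predictions that score above 0.99. The entire output includes misread sequences that weigh the same as real peptides and can outscore them, robbing active bacteria of their evidence. Rejecting those hits later leaves the true peptides unidentified, whereas excluding them beforehand can gain more correct labeled peptides than it costs.

Search without cleavage at a 1% false discovery rate, quantify oxygen-18 incorporation, and rank taxa using replicated peptides. The best threshold may differ for your jars, so rerun the search at neighboring values before choosing isolates.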